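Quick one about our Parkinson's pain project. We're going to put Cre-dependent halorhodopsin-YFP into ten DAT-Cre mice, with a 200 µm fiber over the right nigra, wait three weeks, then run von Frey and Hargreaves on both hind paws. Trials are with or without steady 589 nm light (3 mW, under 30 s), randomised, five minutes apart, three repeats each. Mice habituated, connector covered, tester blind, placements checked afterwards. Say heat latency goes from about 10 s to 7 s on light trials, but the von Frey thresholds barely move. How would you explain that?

My first question is whether halorhodopsin will behave normally in these cells. It was largely characterised in hippocampal and cortical neurons, which clear the imported chloride efficiently through KCC2. Nigral dopamine neurons have little KCC2, so chloride could linger and weaken GABA inhibition. But the pump hyperpolarises actively, without needing a favourable chloride gradient, and withdrawal occurs about seven seconds into illumination. Rebound would come after the measurement, and five minutes should allow substantial recovery. Any carryover would also affect the randomised dark trials, so I doubt it explains this difference.

Could light alone do it by warming the nigra? Yellow light is absorbed less than blue or green, and at 3 mW I'd roughly estimate a few tenths of a degree at most near the tip. That can nudge firing, but it is a poor candidate for a 30% latency drop beside direct opsin inhibition. YFP-only mice would confirm this, and I'd expect no shift in them.

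I also wonder about the mismatch between tests. Heat and punctate pressure use partly separate afferents and spinal circuits, which can be modulated differently. Von Frey steps are coarse enough to hide a small change, though probably not marked allodynia, provided the filaments are applied during illumination.

I'd read this as acute inhibition of dopamine neurons in the right nigral region producing heat hypersensitivity, with little detectable mechanical effect. Their ongoing activity probably restrains thermal nociception through basal ganglia influence on descending pain control. Mechanical hypersensitivity may require longer or more extensive dopamine loss than seconds of unilateral silencing provide.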